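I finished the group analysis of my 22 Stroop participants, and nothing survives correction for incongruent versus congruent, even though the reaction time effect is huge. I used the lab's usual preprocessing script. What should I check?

Check the first-level model first, especially onsets and condition labels. A large reaction time effect shows that the task worked, but not that the events line up with the images. The quickest test is all trials versus baseline, which should give clear visual and motor activation in most people, provided your design has rest or jittered gaps.

If that contrast looks weak or wrong, check these:

- Timing may be off. Confirm the TR, seconds versus scans, the slice timing reference and whether onsets allow for discarded volumes. Rebuild one participant's events from the raw log.
- The lab script may assume another study's design. Check its slice order and high-pass cutoff, which should be at least twice the interval between repeats of a condition if you used blocks.
- Alignment or motion may be poor. View each normalized mean image and the group mask, since one bad participant can remove whole regions. Smoothing of about 6 to 8 mm is reasonable.

If it looks healthy, check these instead:

- Labels or contrast weights may be wrong. Recompute the reaction time effect from the model's event files, and make sure motion or derivative columns haven't shifted the weights.
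- A reaction time regressor, or durations set to reaction time, can absorb much of the Stroop effect. Compare with a fixed-duration model, keeping errors separate, though it answers a somewhat different question.
- Power may simply be low, which is quite plausible with 22 people and voxelwise correction. Look for anterior cingulate, pre-SMA, inferior frontal junction and parietal effects in the unthresholded map.

If that pattern is there, probably nothing is broken. Extract each person's mean contrast from a few independently defined regions, such as 8 mm spheres at meta-analytic peaks, and correct across those tests. For the whole brain, permutation testing with TFCE and 5,000 permutations is often more sensitive. Report the original result too, and label anything chosen afterward as exploratory.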